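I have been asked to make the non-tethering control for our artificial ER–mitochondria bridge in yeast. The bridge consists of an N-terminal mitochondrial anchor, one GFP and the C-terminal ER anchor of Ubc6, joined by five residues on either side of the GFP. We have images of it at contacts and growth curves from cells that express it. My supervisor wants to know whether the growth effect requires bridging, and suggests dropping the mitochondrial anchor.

Is there any reason not to just delete it? The case that gives me pause is Ist2, where removing the plasma membrane anchor leaves a long disordered linker dangling. That protein can mislocalize and seem to aggregate, so its phenotype may reflect lost protein, and moving its partner calls for a fresh design.

Our bridge has only five residues on each side of a folded GFP. Taking off the mitochondrial anchor leaves a compact fluorescent protein on a standard ER tail anchor, with no long flexible stretch set free. The concern does not apply, and I will make the simple deletion.

I will keep the start codon, promoter and vector, and sequence the junction. Experience with shortened tethers varies from lab to lab, so I will take the routine look beside the intact bridge and an ER marker, expecting a nuclear ring, peripheral ER and comparable expression. Then I will run growth curves for the bridge, the deletion and empty vector. If the deletion behaves like empty vector, that supports a requirement for bridging.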